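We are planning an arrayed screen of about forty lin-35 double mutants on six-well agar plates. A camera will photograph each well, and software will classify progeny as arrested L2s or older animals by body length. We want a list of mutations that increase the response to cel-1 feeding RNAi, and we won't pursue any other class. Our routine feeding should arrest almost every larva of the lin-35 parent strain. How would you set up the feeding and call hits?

A quick screen on routine food would report real enhancers as having no effect, because parent and doubles would all sit at the ceiling. A quick calibration to 50% could then reject a condition that works. With the protocol below, lin-35 gives only about 5% arrest, while lin-35; hpl-2 and lin-35 lin-61 give roughly half. Counting by camera doesn't change that.

1. Match cel-1 and vector cultures by OD600, mix them 2:1 by volume, and seed the wells. Seed vector-only wells for every genotype.
2. Rear all strains on OP50 at 20°C. Include lin-35, the other single mutants and, if available, one of those two doubles as a positive control.
3. Feed first-day gravid adults the mixture for 24 hours. Keep this timing even if dispensing L1s would be easier. Dilution probably contributes to the low baseline, but the shorter, later exposure may explain much of it.
4. Move the adults to fresh wells of the same food for a 4-hour egg lay, then remove them.
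5. Keep the progeny at 20°C and image each genotype when its own vector control reaches adulthood. Check the length classifier by eye, especially for small strains.
6. In the pilot, also run lin-35 on 100%, 67% and 25% cel-1 culture and vector alone, all on this schedule. Near-complete arrest at 100% with little at 67% indicates a steep curve, so make any adjustment in fine steps between them. High arrest at both calls for wider dilution or shorter exposure.
7. If even 100% gives little arrest, feed the same undiluted food to parents from L1. Near-complete arrest then points to the schedule. If both schedules fail, check the clone and plates.

Take the doubles forward even if the parent's wells look almost like vector wells. Call a hit when a double reproducibly arrests clearly more than both of its single mutants.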